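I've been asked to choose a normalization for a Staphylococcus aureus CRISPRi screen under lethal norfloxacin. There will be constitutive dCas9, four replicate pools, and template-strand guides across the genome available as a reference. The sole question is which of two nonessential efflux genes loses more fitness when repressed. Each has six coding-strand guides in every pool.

The handy reference is something merely presumed inert. Partly disabled tools can still move a sensitive system, taking the baseline with them. Here, weak repression of ribosomal genes may well protect cells, lifting the reference and making both efflux knockdowns look worse. If I wanted tolerance genes, I'd analyze those guides separately as partial knockdowns.

But I only need a difference within each pool. Subtracting a reference C from scores A and B gives (A − C) − (B − C), which is A − B however biased C is. I'll centre on the template-strand median, average log2(stressed/untreated) over each gene's coding-strand guides, and report the difference with its confidence interval across replicates.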